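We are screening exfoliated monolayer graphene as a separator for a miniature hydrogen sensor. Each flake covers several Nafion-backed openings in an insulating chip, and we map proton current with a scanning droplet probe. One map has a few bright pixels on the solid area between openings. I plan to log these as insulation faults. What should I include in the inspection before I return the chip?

Check first whether those pixels lie on wrinkles. Protons may cross the graphene and follow the cavity under a wrinkle to the Nafion, probably through water, so sound insulation can look faulty.

Image the coated chip by atomic force microscopy, including openings beyond your scan. Overlay the current and follow each active ridge to its ends. A connection to any opening supports real transport, while unconnected spots need leak testing. Take your blank only from flat, supported graphene.

The evidence for this route is sparse and comes from hBN, so let your overlay decide.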